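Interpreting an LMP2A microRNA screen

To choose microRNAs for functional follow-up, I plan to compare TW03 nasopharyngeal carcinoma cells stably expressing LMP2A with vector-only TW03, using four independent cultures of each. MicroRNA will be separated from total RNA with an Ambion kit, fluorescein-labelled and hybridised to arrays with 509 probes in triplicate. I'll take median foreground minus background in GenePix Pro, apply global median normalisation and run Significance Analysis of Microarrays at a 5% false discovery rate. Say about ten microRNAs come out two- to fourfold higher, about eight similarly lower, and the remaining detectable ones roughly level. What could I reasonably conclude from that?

If I picture a TW03 cell in this experiment, it has been making LMP2A for many generations. The protein signals without an added ligand, so there is no brief response that the harvest could miss. The cell spends a few minutes being washed and collected, during which its phosphorylation can shift, but most mature microRNAs last for hours to days. Lysis then stops their production and turnover. Ordinary handling is far too brief to create two- to fourfold differences, so the RNA should reflect the state I want.

Next I follow a microRNA through enrichment, labelling and hybridisation. Its sequence affects how well it is recovered and detected, but it meets the same bias whichever line it came from, so that largely cancels. Median normalisation could mislead me if most microRNAs moved together. Here about ten rise and eight fall against a level background, which suits the method, and a scaling error could not create changes in both directions. A uniform shift would be invisible, but I have no particular reason to expect one, and it would not change which candidates stand out.

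The cell's longer history also includes selection, so it could carry a clonal quirk that all four cultures of its line share. That would matter most if each line came from a single clone. The vector cells control for transfection and selection in general, and the remaining uncertainty is reasonable for a screen whose hits will be tested further.

I would conclude that stable LMP2A expression in TW03 is associated with a selective change in the relative abundance of about eighteen microRNAs. If they pass the 5% threshold, I'd expect roughly one false discovery, making this a sound shortlist, although it doesn't establish direct regulation or function. I'd confirm the strongest, well-expressed hits by RT-qPCR, ideally in an independently derived LMP2A population, and take those into mimic or inhibitor experiments.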